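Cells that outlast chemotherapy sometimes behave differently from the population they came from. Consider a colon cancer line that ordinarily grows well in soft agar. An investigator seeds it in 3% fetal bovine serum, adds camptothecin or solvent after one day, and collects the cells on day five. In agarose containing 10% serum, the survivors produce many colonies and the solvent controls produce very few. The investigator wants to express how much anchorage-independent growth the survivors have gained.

The size of the gain cannot be interpreted until the parental cells have also been tested after growth in full serum. Several days in reduced serum can remove nearly all colony formation from a competent line, and supplying 10% serum in the gel need not reverse the loss. Camptothecin may therefore have preserved or restored something that the line could already do. Simply replacing the control with a full-serum culture is also inadequate, because that comparison can mask a real drug effect. Both controls are needed.

1. Grow untreated cells for five days in 3% and in 10% serum, and test both in agar. Use the counts to choose plating density and imaging settings. The suppression is documented only qualitatively in one line, with no known threshold or duration. If this pilot shows no serum dependence, the original pair suffices.
2. Otherwise, prepare solvent and camptothecin arms at both serum levels. Assign the serum at seeding, and give paired arms identical attachment and recovery periods.
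3. Collect all arms into 10% serum by the same procedure. Include the large, granular cells, which can grow well in agar despite growing poorly on plastic.
4. Count each sample three times. In triplicate wells of a 96-well plate, layer 5,000 viable cells in 100 µL of 0.35% low-melting agarose over 50 µL of 1% agarose, with 10% serum throughout.
5. Count colonies after 10 to 20 days, and divide by viable cells plated. Subtract solvent efficiency from drug efficiency within each serum level. Avoid fold changes, which swing widely when the denominator approaches zero.

Interpretation begins with the full-serum solvent wells. Growth there, alongside nearly empty wells from viable low-serum controls, indicates a working assay with a suppressed baseline. Failure of both controls calls for checks of viability, the gel, and the line itself. Survivors that outgrow only the low-serum control show an increase specific to that condition, while a drug-associated increase at both levels supports a broader gain.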